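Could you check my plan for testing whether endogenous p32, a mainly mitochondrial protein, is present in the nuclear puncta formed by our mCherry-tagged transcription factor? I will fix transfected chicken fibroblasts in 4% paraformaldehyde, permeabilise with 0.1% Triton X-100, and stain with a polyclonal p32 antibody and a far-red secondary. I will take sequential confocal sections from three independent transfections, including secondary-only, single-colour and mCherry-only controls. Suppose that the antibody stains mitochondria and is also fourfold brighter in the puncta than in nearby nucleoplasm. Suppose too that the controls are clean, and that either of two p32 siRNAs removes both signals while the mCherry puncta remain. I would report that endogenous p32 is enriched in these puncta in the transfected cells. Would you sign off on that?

Your conclusion depends on the far-red signal in the puncta really being p32, so I tried to produce your results without that being true.

A bright mCherry body could leak into the far-red channel, or trap the secondary antibody. Sequential imaging with clean single-colour and secondary-only controls answers both. A more serious possibility is that the polyclonal antibody recognises your transcription factor, or sticks to dense protein assemblies. Correct mitochondrial staining would not exclude that. However, such staining should survive p32 depletion, and yours disappears while the puncta remain.

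To rescue that explanation, you would need a cross-reacting protein that leaves the puncta whenever p32 is depleted, with either of two siRNAs. That is conceivable, but it is much more contrived than the antibody detecting the same protein in both places.

Could it be real p32 in the wrong place? Mitochondria lying above or below the nucleus could contribute light, but they would not repeatedly coincide with intranuclear puncta in confocal sections. Alternatively, p32 might escape from mitochondria during processing and settle on the puncta. You crosslink with paraformaldehyde before adding detergent, though, and the mitochondrial pattern is preserved, so nothing here points to that. Poor antibody penetration into dense puncta would tend to hide enrichment, and would not explain a fourfold excess.

The remaining objection is that overexpression or the tag might create the puncta or help recruit p32. That would matter if you claimed that the native factor does this at normal levels, or that the two proteins bind directly. You claim only enrichment in these puncta in the transfected cells, which holds however the puncta arose. Nor does a mainly mitochondrial distribution rule out a small nuclear pool, which could look bright once concentrated.

Yes, I would sign off, and with good confidence. If the results come out as you describe across the three transfections, they support your sentence as worded, and I would add nothing to the plan.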